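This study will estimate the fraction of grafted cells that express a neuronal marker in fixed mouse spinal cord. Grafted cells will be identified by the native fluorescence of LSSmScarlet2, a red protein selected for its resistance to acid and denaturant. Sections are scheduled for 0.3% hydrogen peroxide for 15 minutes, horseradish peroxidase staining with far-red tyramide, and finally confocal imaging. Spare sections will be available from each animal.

The staining order will be fixed only after a reporter check. Despite its chemical toughness, purified LSSmScarlet2 in phosphate-buffered saline (PBS) loses its fluorescence under the scheduled peroxide block. The effect in fixed cord has yet to be established, and a substantial loss would bias our estimate towards the brightest grafted cells.

1. We will image two spare sections containing both bright and dim cells.
2. One will receive the block and the other PBS, each for 15 minutes at room temperature.
3. After washing, we will image the same cells at identical settings.
4. We will count detectable cells and calculate retention as (intensity after − background after) / (intensity before − background before).

If both sections retain signal and cells equally well, we will keep the block and confirm once through the complete protocol.

If the peroxide section loses more, we will first try a far-red dye-conjugated secondary antibody without the block. If the marker needs amplification, we will pilot tyramide without the block, including a section with tyramide but no peroxidase conjugate to reveal endogenous background. Because tyramide buffer typically contains about 0.0015–0.003% peroxide, that step will get the same before-and-after comparison.

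If the block proves necessary, we will image the reporter first and align those images with the stained ones. An antibody against the reporter is an alternative, once shown to work on peroxide-treated sections. The final fraction will be marker-positive grafted cells divided by all grafted cells identified.

A reviewer asks, "What does the peroxide actually do to the protein, and would knowing change your plan?"

Adding peroxide is enough to darken the purified protein, but the mechanism and whether the loss is permanent remain open. The plan depends on neither, because it measures the loss directly and its fallbacks do not require recovery. We will run the two spare sections before staining any study material.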